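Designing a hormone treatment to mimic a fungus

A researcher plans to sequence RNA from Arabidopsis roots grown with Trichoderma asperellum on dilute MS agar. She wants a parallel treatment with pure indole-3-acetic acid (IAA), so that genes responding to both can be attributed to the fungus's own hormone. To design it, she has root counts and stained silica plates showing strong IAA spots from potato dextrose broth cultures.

First grow the fungus in liquid plant medium beside rich broth, each with and without 10 mM tryptophan. A proven producer can branch roots on dilute MS without yielding detectable IAA there, even when supplemented, so she may be mimicking an exposure that never occurs. Since other metabolites migrate with IAA, count only spots that also match its colour, deepen with tryptophan and come from extracts that activate the DR5::GUS auxin reporter. If broth alone is positive, shared genes cannot be credited to fungal IAA, although trace or root-induced production remains possible.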